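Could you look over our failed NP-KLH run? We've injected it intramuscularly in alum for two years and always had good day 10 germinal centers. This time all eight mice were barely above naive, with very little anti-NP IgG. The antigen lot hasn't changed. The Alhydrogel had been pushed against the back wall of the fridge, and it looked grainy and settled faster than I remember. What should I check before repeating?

Your Alhydrogel almost certainly froze against the back wall. Freezing irreversibly clumps the gel and reduces its adjuvant activity, which fits the graininess, fast settling and failure in all eight mice. Replace it, because vortexing or sonicating won't restore it.

To confirm, shake equal volumes of the suspect stock and a good bottle in matching tubes, then watch them for 15 to 30 minutes. Damaged gel forms flakes and clears sooner. Put a min/max thermometer where the bottle sat, and store the replacement at 2 to 8 °C, away from walls and vents.

Prepare your usual dose with fresh gel, mixing gently for 30 to 60 minutes at room temperature. Spin a sample and compare supernatant protein with an antigen-only tube spun alongside. Most should have bound to the gel. If the antigen-only tube also loses much of its protein, or the old gel settles normally, try a fresh NP-KLH aliquot, since KLH conjugates can precipitate in storage.

With a clear shake test, I'd simply repeat the experiment. If it's ambiguous, first run three mice with fresh gel and fresh antigen to day 10. Use new animals, since these eight may be partly primed, and warn anyone else who used that bottle.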